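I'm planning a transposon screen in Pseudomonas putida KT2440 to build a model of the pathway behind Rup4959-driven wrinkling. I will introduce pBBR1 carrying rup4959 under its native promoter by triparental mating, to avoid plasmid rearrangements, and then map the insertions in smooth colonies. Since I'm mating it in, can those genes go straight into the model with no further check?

Yes, mating is a sound default, as rearrangements have been reported after electroporation and not conjugation. You still need to check each hit, because one disabling codon change in rup4959 abolishes wrinkling.

Sequence each candidate's plasmid. Grow the strain without selection, find antibiotic-sensitive colonies and confirm plasmid loss by extraction. Mate in fresh plasmid, then score at least 50 exconjugant streaks on selective LB after 48 hours at 30°C, since a few mutants yield two colony types. Put a gene in your model when smoothness persists with intact plasmid and complementation restores wrinkling.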